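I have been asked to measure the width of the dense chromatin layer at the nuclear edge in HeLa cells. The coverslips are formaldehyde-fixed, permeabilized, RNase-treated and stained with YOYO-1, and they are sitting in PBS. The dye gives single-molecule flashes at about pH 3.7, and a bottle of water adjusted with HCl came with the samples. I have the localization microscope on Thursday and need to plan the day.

That bottle stays on the shelf. Although salt-free water suggests swelling, a sudden drop to this pH can cost fixed nuclei roughly 40% of their volume within ten minutes, so I would be measuring distorted chromatin. I need the pH to fall slowly. On Thursday morning I will seal the cells in fresh PBS with 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. Gluconic acid will build up over three to five hours, with much less distortion and better localization data. I will follow pH in a duplicate and record near 3.7.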